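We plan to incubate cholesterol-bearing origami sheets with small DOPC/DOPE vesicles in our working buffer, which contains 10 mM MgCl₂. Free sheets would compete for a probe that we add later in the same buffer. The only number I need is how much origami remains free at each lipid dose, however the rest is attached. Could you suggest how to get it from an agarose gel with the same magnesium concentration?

Run the gel in your magnesium working conditions and quantify the free band as usual. Load equal amounts of origami across the lipid series, include a lipid-free lane, and image without saturating the detector. Subtract the background, then divide each free-band intensity by that of the lipid-free lane. Repeat with independent mixtures to see how much the estimate varies.

Extra work would be needed if you wanted to credit the binding to cholesterol. Magnesium at this level can make origami adhere to DOPC/DOPE vesicles without anchors. That rests on qualitative gels, with results differing from lab to lab, so anyone making an anchoring claim should check anchor-free sheets with and without vesicles.

Your question counts every attached sheet alike, since none of them belongs to the free pool. Taking magnesium out could change the very quantity you need to know for the probe step. Keep the 10 mM MgCl₂, and choose the lowest lipid dose that brings the free fraction below what your probe can tolerate.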